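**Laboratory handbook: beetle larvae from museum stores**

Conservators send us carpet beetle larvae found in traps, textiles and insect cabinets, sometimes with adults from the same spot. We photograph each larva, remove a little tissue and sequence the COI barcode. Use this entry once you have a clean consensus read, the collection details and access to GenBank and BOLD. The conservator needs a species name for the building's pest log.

Establish that the references deserve their names before naming the larva. A search will rank an identical sequence first even when its label is wrong. Steps 1 and 3 matter most.

1. **Write down every plausible species and its synonyms, and note missing markers.** Include imported pests. An unrepresented beetle produces no alternative hit to alert you.
2. **Collect several independent records for each candidate.** Prefer adults identified by morphology, and sequence our vouchers where necessary. A lone record cannot corroborate itself.
3. **Align the exact amplicon and make a bootstrapped maximum-likelihood tree for each marker.** Include the larvae and the corresponding piece of any mitogenome. Complete genomes can also be misidentified or misassembled, and only this piece determines your match.
4. **Quarantine records that join another species or lie far from their own.** Keep them on file for verification, because an outlier may be a real lineage.
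5. **Derive cutoffs from verified records.** Distance equals differing sites divided by compared sites. Choose a value between the within-species and between-species distances, since no fixed figure suits every genus. If they overlap, distance alone cannot decide.
6. **Compare the larva with everything else sharing its top hit's name.** If one record is identical and the others are distant, doubt that record.
7. **Check morphology and a second marker, such as 16S.** Different reference records provide another test of the name. Hybrids and species sharing mitochondria need a nuclear marker.
8. **Report a species only when the evidence agrees.** Otherwise, give a provisional name, store the larva, and investigate both contamination and the reference, because either can cause a conflict.
9. **Run known beetles that were excluded from the reference set through it.** We do not know how often public labels are wrong for this group, so this checks whether our own set works.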